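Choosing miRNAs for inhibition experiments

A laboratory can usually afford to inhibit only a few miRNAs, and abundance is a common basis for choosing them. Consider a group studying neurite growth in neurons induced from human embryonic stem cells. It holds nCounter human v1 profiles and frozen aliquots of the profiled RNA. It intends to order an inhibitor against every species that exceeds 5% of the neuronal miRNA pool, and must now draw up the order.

A percentage cutoff depends on a complete denominator. The v1 assay can fail to register miR-124, which may be the dominant miRNA in such cells. If an unseen species holds three quarters of the pool, a miRNA with a true share of 2% appears at 8%. The order would then include minor species and omit the largest. Verifying only the shortlisted miRNAs cannot uncover this error.

Select qPCR targets from neuronal biology as well as from the counts, giving priority to miR-124 and other expected species that read near background. On the same RNA, assay two or more anchors, which are miRNAs measured well by both methods. Using counts normalized to the positive controls, calculate for each sample and anchor:

Estimated target counts = anchor counts × 2^(Cq of anchor − Cq of target).

Enter the mean in place of any failed reading, identify it as qPCR-derived, and recompute every share before applying the cutoff.

The calculation assumes comparable reverse transcription and near-doubling per cycle, so borderline decisions call for calibration with synthetic RNA standards. Evidence for the detection gap is narrow, and other kit versions should be tested with known positive RNA.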